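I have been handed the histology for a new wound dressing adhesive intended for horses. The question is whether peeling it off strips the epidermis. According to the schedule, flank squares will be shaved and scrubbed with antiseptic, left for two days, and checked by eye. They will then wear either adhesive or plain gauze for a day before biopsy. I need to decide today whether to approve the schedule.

I cannot trust that visual check. Three days after shaving and scrubbing, even the gauze squares could have microscopic ulcers and inflammation, concealing the very stripping I am looking for. I will request gentle clipping and minimal scrubbing, with any shaving left until sampling. Since that fix is unproven, I want pilot sections first. I will also sample bare prepared skin and untouched flank, and count only injury above the preparation background against the adhesive. If my controls are ulcerated, matching scores will not let me call it safe.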